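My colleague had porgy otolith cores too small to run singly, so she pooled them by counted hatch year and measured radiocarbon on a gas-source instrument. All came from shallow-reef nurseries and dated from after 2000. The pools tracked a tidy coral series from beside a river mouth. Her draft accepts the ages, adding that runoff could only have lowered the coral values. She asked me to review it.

The direction of the coral's offset has been assumed from its location. Such a colony can read above local fish, in which case matching pools are underaged. Pooling cannot remove that error. Before accepting the counts, she should run 25 to 30 edges from archived regional adult otoliths, spanning three decades, and regress Δ14C on their formation midpoints. The age error is approximately −(coral Δ14C − edge Δ14C)/|slope| over shared years, so an excess of 5‰ means roughly two years missed. She should then retest the pools against the edge line.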